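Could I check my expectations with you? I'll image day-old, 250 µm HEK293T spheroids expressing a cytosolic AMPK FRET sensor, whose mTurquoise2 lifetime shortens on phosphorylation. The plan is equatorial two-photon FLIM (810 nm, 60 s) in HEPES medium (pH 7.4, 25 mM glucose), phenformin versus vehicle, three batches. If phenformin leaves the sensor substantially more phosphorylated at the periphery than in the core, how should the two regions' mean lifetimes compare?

The periphery should have a shorter mean lifetime than the core in the phenformin-treated spheroids. More of the sensor there is in its phosphorylated, high-FRET state, so the donor loses its excitation faster. The size of the gap depends on the sensor's dynamic range and how different the phosphorylated fractions are.

I do wonder whether the core's environment could shift the donor's lifetime by itself, since spheroids can develop gradients. For that to matter, mTurquoise2 would have to respond appreciably to the differences found across a radius of only 125 µm. Temperature equilibrates over that distance in a fraction of a second, so it will be essentially uniform. Oxygen may be somewhat lower in the centre, but the chromophore is shielded inside its protein barrel, and physiological oxygen levels cause negligible quenching. Phenformin will increase lactate production, so the core could become more acidic, perhaps by a few tenths of a pH unit as a rough estimate. But mTurquoise2 has a pKa near 3, and its lifetime barely changes around neutrality. None of these should hide or reverse a substantial difference in phosphorylation.

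So I would calculate periphery minus core for each spheroid and compare that with vehicle, treating the three batches as your replicates. If the vehicle spheroids are roughly uniform, their difference will sit near zero, while phenformin will give a clearly negative value, with a shorter-lifetime rim around a longer-lifetime centre.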